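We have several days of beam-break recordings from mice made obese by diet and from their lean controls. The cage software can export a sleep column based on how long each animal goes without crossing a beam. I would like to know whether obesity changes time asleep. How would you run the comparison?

A quick test on that column could report equal sleep when the obese animals really sleep an hour or two longer each day. Inactivity scoring can lose this difference whether the threshold is 20, 30, 40 or 50 seconds.

Export the raw counts instead, and compare them per mouse by light phase and in two-hour bins. Label them locomotor activity, and say that they leave sleep unresolved, since diet can affect sleep and movement separately. To answer your question, record EEG/EMG in both groups under conditions that preserve normal weight gain.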